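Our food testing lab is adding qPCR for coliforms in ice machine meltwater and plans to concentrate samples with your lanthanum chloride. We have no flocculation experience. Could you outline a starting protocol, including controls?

I'd start with 1 L samples, 20 mM sodium bicarbonate and 0.2 mM lanthanum chloride, and prove recovery on spiked meltwater first. Make a 100 mM lanthanum stock with 3.71 g of the heptahydrate per 100 mL of sterile water. Melt the ice in sterile containers with sodium thiosulfate to neutralize chlorine, then bring it to room temperature.

Dissolve the bicarbonate (1.68 g/L) first. Lanthanum alone can leave bacteria suspended in tap water, probably for lack of alkalinity, and meltwater is usually even lower in minerals. Fine pH adjustment is unnecessary. Add 2 mL of stock per liter and stir at about 200 rpm for one minute. Stir at about 30 rpm for 20 minutes, then settle for an hour. If no floc appears, try doubling the lanthanum.

Siphon down to the bottom 100 mL, since pouring disturbs the floc, and spin that at 4,000 × g for 15 minutes. Dissolve the pellet in the minimum of 0.1 M EDTA at pH 8, spin at 10,000 × g for five minutes, and extract the cells with a column kit. This matters because lanthanum binds DNA and inhibits PCR.

Pilot 0, 10 and 20 mM bicarbonate in meltwater that hasn't been autoclaved, since autoclaving can make capture look misleadingly good. Check E. coli and another coliform, as capture varies by species.

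With each batch, process a sterile water blank and a meltwater sample spiked with about a million E. coli cells. Extract an equal spike directly to calculate recovery, aiming for a consistent 50% or better. Add a non-coliform process control to every sample to flag failures, and include an extraction blank, standards, no-template controls and an internal amplification control. Watch the blanks, as some master mixes contain traces of E. coli DNA.

If recovery is poor, test the supernatant for unsettled cells and a 1:10 extract dilution for inhibition. For clear meltwater, a 0.45 µm membrane is a good fallback and often quicker. Finally, establish your detection limit with lower spikes and run culture alongside, because qPCR also detects dead cells and may miss the single organism per 100 mL that matters for compliance.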